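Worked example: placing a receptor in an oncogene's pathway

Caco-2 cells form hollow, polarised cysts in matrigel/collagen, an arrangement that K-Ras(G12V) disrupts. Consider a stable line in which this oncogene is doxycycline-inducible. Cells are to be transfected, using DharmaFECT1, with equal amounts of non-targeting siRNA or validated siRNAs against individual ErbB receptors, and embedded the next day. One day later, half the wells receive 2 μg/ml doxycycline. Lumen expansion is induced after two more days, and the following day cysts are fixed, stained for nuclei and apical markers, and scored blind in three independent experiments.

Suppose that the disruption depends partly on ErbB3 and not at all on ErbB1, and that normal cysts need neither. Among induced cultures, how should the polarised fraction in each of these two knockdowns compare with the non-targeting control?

Your comparison depends on the induced cultures receiving a similar dose of K-Ras, so I would first ask whether transfection could weaken induction and mimic rescue. Cationic lipid and duplex RNA can stress cells, but your control receives equal amounts, and doxycycline arrives two days later. A false rescue would need a substantial drop in transgene expression specific to one siRNA. Nothing here suggests that, since the inducible promoter has no particular need for ErbB signalling. A Ras immunoblot would confirm it easily.

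The other reagents also do more than their intended jobs. Matrigel supplies growth factors, collagen engages integrins, doxycycline can affect mitochondria, and lumen expansion usually works by raising cAMP. These could shift the baseline, but they are shared across your induced groups, and fluid secretion mainly inflates lumens that already have a sealed apical surface. They are unlikely to erase a receptor-specific difference.

Finally, growth in the gel dilutes the siRNA. Fixation falls five days after transfection, following only a few divisions, so validated knockdown should cover most of the induction period. Late recovery might trim the rescue without abolishing it.

You should therefore see a higher polarised fraction with ErbB3 knockdown than with the induced non-targeting control, though still below uninduced levels because the dependence is only partial. ErbB1 knockdown should leave the fraction about as low as in the induced control. Without doxycycline, all three groups should form mostly normal, hollow cysts.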